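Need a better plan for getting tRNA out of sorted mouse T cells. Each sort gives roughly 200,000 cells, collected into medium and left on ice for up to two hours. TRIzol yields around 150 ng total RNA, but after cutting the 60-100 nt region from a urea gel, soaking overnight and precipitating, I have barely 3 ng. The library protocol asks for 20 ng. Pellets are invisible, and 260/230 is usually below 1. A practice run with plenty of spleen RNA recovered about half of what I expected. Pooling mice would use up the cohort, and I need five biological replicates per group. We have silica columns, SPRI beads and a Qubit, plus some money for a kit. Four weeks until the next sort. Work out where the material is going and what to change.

Most of it is going at the gel and precipitation, so drop both. At roughly 10% tRNA, 150 ng contains only 15 ng, and your spleen recovery would leave 7 ng. Tiny pellets lose more, and phenol may inflate the starting figure if it came from a NanoDrop. Even perfect recovery probably won't reach 20 ng.

1. Sort straight into TRIzol LS, keeping three volumes per volume of sorted liquid, then mix and freeze. If the volume is too large, spin and lyse immediately.
2. Put the aqueous phase through a low-elution silica column using the small-RNA protocol, typically 1.5 volumes of ethanol. Elute in 10 µl. Standard column and SPRI conditions lose tRNA.
3. Measure by Qubit RNA HS. A low 260/230 means little at this concentration.
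4. Ligate adapters in total RNA and size-select after PCR, when losses are affordable. Spend the money on a low-input kit with a reverse transcriptase that tolerates tRNA modifications.
5. If your protocol requires purified tRNA, barcode each mouse at the first ligation and pool afterwards, which preserves all five replicates.

This week, compare old and new extractions on 200,000-cell spleen aliquots. Then make trial libraries from 50 and 150 ng total RNA, checking duplication with UMIs. If you must keep the gel, crush the slice and precipitate with 15 µg GlycoBlue in low-bind tubes.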